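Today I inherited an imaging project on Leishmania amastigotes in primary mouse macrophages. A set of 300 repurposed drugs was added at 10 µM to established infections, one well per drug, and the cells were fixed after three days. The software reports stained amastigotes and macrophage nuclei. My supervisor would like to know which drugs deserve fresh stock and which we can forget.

A stained parasite can be counted whether it is thriving or damaged and awaiting removal. With malaria hypnozoites, removal often stalls at doses that injure the host cell, making useful compounds look inactive. I do not know that macrophages behave this way, but I can check before discarding drugs on parasite counts alone.

I will first express each well's nuclei relative to vehicle. Drugs that reduce amastigotes while sparing macrophages go forward. Drugs that remove about a fifth or more of the nuclei also go forward, including those with a full parasite load. They get wells at 1 and 0.1 µM, with both counts repeated.

The telling result would be fewer parasites at a lower, harmless dose than at the toxic one. I would confirm that with a duplicate threefold dilution series and check that the upturn coincides with host damage. If parasites fall only when macrophages do, I have no evidence of selectivity. I expect that of most toxic drugs, so I will order fresh stock after the dilutions.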